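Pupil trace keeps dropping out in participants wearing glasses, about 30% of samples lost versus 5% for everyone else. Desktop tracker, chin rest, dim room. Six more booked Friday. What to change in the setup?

Change the camera angle first, because the likeliest cause is the infrared illuminator reflecting off the lenses. Watch the live eye image while someone in glasses looks at each corner of the screen. If glare crosses the pupil when tracking drops, lower the tracker or shift the illuminator a little, or raise the arms of the glasses slightly to tilt the lenses down. Clean the lenses too.

If the rim hides the pupil, slide the glasses up the nose or adjust the chin rest height. If the pupil is clear but the tracker jumps to dark frames or mascara, reset the pupil threshold and narrow the search area. Try the other eye as well, since one is often much cleaner. A little more room light can help if very large pupils are clipped by the eyelids, but keep the lighting unchanged if pupil size is your measure.

Before Friday, practise on a colleague in glasses, and ask the six to bring contact lenses if they have them, skip eye makeup, and choose single vision glasses over varifocals. Recalibrate after any adjustment, then record for a minute, aiming for under 10% loss before starting. If it stays high, anyone who can see the stimuli comfortably without glasses can take them off.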